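A veterinary tester would naturally expect undiluted DNA to give the most sensitive PCR. With sheep nasal swabs, however, diluted extracts can reveal infections that neat ones miss, because an inhibitor, possibly the abundant background DNA, survives purification.

Vaccine analysts meet something similar when the preservative thimerosal reaches their antibody plates. It depresses the signal, possibly by harming the assay's proteins, and can distort potency estimates. Each sample brings its own interference into the test.

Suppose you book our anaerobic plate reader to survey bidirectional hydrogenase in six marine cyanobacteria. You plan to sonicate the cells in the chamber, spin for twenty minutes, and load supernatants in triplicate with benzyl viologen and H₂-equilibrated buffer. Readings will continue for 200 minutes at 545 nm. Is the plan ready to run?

We would query the unrefined material entering a sensitive reaction, since its other ingredients can stifle the response. Your supernatant is like the neat swab extract, with small inhibitors or residual oxygen as the probable counterparts of the preservative. A weakly active species could be scored as inactive. Unlike PCR, this assay has no established dilution remedy.

Our chamber alone may not preserve activity, so we recommend anaerobic desalting followed by fresh reduced glutathione at 2.5 mM, with protein at 0.5 mg/mL. The evidence is thin beyond one species, so first compare untreated, desalted and desalted-plus-glutathione portions of each extract, including a glutathione-only blank. Adopt the treatment if it gives faster, more sustained reduction.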